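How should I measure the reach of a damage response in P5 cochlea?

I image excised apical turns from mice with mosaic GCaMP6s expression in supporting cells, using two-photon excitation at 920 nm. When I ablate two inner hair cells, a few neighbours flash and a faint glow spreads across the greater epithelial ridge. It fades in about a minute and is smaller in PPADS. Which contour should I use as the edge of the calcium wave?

The smooth glow stands out, because mosaic GCaMP should give you a patchwork. Damaged cochlear epithelium can brighten without any indicator, presumably because ATP shrinks supporting cells and alters the optics. That signal also lasts about a minute and falls in PPADS, so your outer contour may have nothing to do with calcium.

First ablate GCaMP-negative littermates at the same age, turn, depth, power, gain and lesion size. Use several pups, since the glow is intermittent. Its size relative to GCaMP is unknown, so you need your own measurement.

Next, stain for GFP and use standard-deviation projections to outline expressing cells separately from diffuse patches. Subtract a quiet background region, take F₀ from the 30 seconds before ablation, and compare ΔF = F − F₀ between genotypes. Ratios alone exaggerate changes in dim tissue.

Draw the edge at the farthest expressing cells whose responses follow their outlines and clearly exceed the negative tissue at that distance. Your sharp flashes are probably real.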